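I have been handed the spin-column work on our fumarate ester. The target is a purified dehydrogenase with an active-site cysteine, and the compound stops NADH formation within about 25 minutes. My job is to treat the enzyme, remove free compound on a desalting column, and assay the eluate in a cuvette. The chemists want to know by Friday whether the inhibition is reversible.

Ordinarily I would load the column once inhibition had levelled off, but that only tells me the enzyme is occupied. With such a mild electrophile, much of it could sit in a dissociable complex for hours before a permanent bond forms. Desalting early would release that fraction and make a slow inactivator look reversible.

So I need two incubations, of 1 hour and about 12 hours. Each gets a vehicle tube of the same age, run through its own column, or I would mistake ageing and column losses for inactivation. I will follow each eluate until its rate settles, then calculate R as the final treated rate divided by the matched control rate.

If R stays substantial and steady, I will report reversibility over 12 hours. If it sinks towards zero, I will provisionally report slow inactivation. A tight reversible complex could also survive the column, so any low R needs a check for upward curvature and a stable adduct by native mass spectrometry. Twelve hours is a guess for this enzyme, so I will confirm that both components last and add times if R is still dropping.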